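Calcium precipitation is supposed to tell a seaweed chemist how much alginate an extract holds. With mild extracts, weighing the precipitate can give far too high a yield, because other polysaccharides come down as well. The chemist has to measure alginate's own sugars. Any method that collects more than its target can exaggerate that target, most severely when it is scarce.

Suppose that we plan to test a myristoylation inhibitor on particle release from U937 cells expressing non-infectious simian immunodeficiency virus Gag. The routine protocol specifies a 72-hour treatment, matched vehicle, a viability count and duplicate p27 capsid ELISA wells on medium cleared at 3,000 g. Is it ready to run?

The ELISA, like the calcium, collects more than its target. Particles correspond to alginate and soluble Gag to the accompanying solids. The drug should make particles scarce, so their release could be badly overestimated and the inhibition missed.

The protocol needs a separate particle measurement. With HIV-1 Gag in macrophage-like cells, blocking myristoylation can triple supernatant p24 while particles become undetectable, apparently because unassembled Gag escapes. The same is only suspected for p27, so check as follows.

1. Confirm viability, and reserve some cleared medium for ELISA, labelled "total supernatant p27".
2. Spin the remainder through 20% sucrose at about 120,000 g for one hour at 4°C.
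3. Blot equal proportions of the pellets for Gag, alongside lysates.
4. Divide each measurement by its vehicle value, and judge particle release from pelleted Gag, whichever way the ELISA moves.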